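A hasty reader would blame low colony counts on poor growth in Candida yeast lacking the wall-cutting enzyme Cht3. But in rich broth these cells stay attached, and each clump founds just one colony.

Purified gene delivery vectors also clump, probably through surface sugars, so light scattering reports particles several times too large. Both measurements mistake a group for an individual.

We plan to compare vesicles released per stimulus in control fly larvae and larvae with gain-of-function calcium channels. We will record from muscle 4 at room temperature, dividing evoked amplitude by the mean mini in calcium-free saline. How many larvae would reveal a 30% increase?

This plan also trusts each event to be single, and hidden groups make units look larger and fewer.

| Case | Unit | Counted as one |
|---|---|---|
| Yeast | Cell | Clump |
| Vector | Particle | Aggregate |
| Synapse | Vesicle | Mini, probably sometimes multivesicular |

Mutant release could read about 40% low, turning the increase into an apparent decrease however many larvae you use.

Calcium-free saline, like tetrodotoxin, abolishes giant events but can leave minis inflated. Run a pilot that lowers calcium separately for each genotype until about 80% of stimuli fail. Gather about 100 successes, and take quantal size from the first evoked peak above the failures. Base your sample size on the variation between larvae in quantal contents calculated that way.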